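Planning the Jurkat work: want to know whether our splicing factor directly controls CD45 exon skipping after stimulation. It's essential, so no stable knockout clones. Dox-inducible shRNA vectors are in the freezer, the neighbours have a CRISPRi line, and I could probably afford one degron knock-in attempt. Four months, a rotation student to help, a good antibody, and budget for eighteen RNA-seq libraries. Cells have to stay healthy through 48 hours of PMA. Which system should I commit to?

I'd commit to the degron. Removing the protein within hours lets you deplete around stimulation, whereas shRNA and CRISPRi take days, allowing indirect effects and sickness to accumulate.

Use dTAG, tagging the terminus furthest from functional domains by Cas9 RNP electroporation. Confirm that every allele is tagged and that untreated clones retain normal protein levels and PMA-induced skipping, since Jurkat clones vary. Titrate dTAGV-1 over roughly 50 to 500 nM and check viability through 48 hours in about 20 ng/ml PMA. If continuous depletion is toxic, use 12 to 24 hour windows.

Have the student first confirm skipping in your parental cells by RT-PCR across exons 4 to 6, then build two inducible shRNA pools as insurance. Switch to those if you have no good clone by week eight to ten. CRISPRi is worth borrowing only if it's inducible and the hairpins fail.

Choose timings by RT-PCR, then sequence vehicle and degrader in unstimulated, early and late PMA conditions, in triplicate, making eighteen libraries. Existing CD45 mRNA takes time to turn over, so splicing changes will lag behind depletion.

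Rapid dependence alone won't prove direct control. Use your antibody for CLIP-qPCR around the variable exons, ideally followed by mutating the binding site in a minigene.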